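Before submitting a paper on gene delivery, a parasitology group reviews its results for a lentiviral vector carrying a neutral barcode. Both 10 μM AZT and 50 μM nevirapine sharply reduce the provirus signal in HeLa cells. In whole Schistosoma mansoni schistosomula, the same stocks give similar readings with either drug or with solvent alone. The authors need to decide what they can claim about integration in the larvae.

It is tempting to conclude that only the HeLa cells were transduced. However, successfully transduced schistosomula can show exactly this pattern. The HeLa result validates the reagents without showing that they reach their target in worms. Evidence on larval insensitivity remains limited, and the claim should rest on two direct tests.

The first is heat sensitivity. Expose larvae to DNase-treated vector or the same dose kept at 65°C for two hours. The latter should yield almost no early or late cDNA at 24–48 hours. It should also give much less relative provirus, calculated as copies after retrotransposon-anchored preamplification divided by copies in equally diluted, unamplified DNA. Use two independent anchor sets.

The second is junction sequencing. Accept vector ends joined to at least 30 uniquely mapped host bases at mapping quality 30, removing duplicates and merging sites within 250 bases. Report direct joins between the terminal CA and host DNA separately, expecting only a small fraction.

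If both tests pass, the authors can claim integration regardless of the drug results. If either fails, they should investigate plasmid carryover and unintegrated DNA.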